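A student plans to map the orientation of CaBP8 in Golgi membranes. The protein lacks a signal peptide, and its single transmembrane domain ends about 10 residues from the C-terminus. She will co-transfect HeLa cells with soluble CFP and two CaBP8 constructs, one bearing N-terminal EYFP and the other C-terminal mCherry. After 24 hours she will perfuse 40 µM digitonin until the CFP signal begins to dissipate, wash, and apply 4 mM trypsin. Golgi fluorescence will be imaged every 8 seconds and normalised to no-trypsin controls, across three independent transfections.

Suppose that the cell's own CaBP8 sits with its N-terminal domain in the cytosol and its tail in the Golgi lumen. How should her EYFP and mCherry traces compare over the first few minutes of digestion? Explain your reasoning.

If these traces gave the wrong orientation despite clean controls, I would first suspect the construct, since neither CFP release nor omitting trypsin reports how it was inserted. Native CaBP8 should finish translation before its transmembrane domain leaves the ribosome. Adding mCherry exposes that domain earlier, so it could enter the ER co-translationally. However, a signal anchor following a large folded domain should still leave the N-terminus cytosolic and pass the C-terminus into the lumen. The tag could therefore create a lumenal tail in a protein that lacked one, but here the native tail is already lumenal, so either route gives the same orientation.

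I also wonder whether digitonin could open the Golgi, which cytosolic CFP would not reveal. That would have to affect much of the compartment to erase the contrast. Brief exposure, stopped as CFP starts escaping, should mainly breach the more cholesterol-rich plasma membrane.

I therefore expect Golgi EYFP to fall steeply towards background within roughly a minute or two, as trypsin cuts the exposed domain and the fluorophore diffuses away. The mCherry should stay close to its no-trypsin control because the membrane shields it, with any decline coming later as the cells deteriorate.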